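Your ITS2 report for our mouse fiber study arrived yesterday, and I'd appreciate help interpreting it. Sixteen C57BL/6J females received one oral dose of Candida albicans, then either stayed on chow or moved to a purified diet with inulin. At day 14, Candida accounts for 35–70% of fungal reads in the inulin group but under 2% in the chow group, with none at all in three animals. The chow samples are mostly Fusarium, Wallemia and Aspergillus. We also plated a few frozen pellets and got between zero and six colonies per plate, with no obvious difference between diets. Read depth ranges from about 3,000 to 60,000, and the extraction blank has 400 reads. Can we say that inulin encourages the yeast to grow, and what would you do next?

Not yet. Those chow genera are typical feed contaminants, and purified diets carry little fungal DNA, so Candida's share could rise without any growth. Your plates suggest low carriage in both groups, although freezing reduces viability. The diets also differ in much more than inulin.

First, run C. albicans qPCR on the existing extracts, normalized to stool mass. Similar loads would point to a dietary background effect. Sequence both feeds too, and check the blank for Candida before trusting the shallow samples.

Then compare matched purified diets containing inulin or cellulose, with at least four cages each. Plate fresh, weighed pellets on Sabouraud agar with chloramphenicol before dosing and on days 1, 3, 7 and 14. These mice often resist colonization, so include undiluted homogenate.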